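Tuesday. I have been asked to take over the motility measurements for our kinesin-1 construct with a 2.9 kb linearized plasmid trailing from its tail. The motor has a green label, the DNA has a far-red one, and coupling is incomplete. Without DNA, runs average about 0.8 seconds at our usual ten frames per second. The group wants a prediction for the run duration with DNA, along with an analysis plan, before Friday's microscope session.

The natural first move is to calculate drag, find it far below a piconewton, and predict 0.8 seconds again. But I will be measuring time until escape. This DNA diffuses about ten times more slowly than the motor, so a detached motor could rebind within a single frame, and I would score two runs as one.

I will predict roughly 1.2 seconds, and choose illumination, movie length and microtubules to capture the tail even if the mean reaches 1.6. The evidence for that factor is slim and the rebinding is inferred, so I need my own ratio.

Above all, I must separate two-color runs from green-only runs, or uncoupled motors will dilute the effect. I will fit both with the same minimum duration and bootstrap the ratio. Assuming brief gaps and unchanged intrinsic detachment, τ_cargo = τ_bare/(1 − p) gives the hidden rebinding probability p. A clean exponential will not exclude merging.

I will also check that speeds match and that DNA alone does not stick. Shorter DNA or more salt should shrink the ratio. I will not apply it to taut tethers, where detachments show as backward slips.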